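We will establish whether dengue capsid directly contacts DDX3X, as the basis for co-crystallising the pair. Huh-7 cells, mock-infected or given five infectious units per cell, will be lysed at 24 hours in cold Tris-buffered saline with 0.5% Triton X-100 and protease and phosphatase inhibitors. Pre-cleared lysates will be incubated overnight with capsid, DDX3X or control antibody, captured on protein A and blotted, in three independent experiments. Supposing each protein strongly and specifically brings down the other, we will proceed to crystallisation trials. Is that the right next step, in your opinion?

Let's follow capsid from the cell to the band. At 24 hours it sits on ER membranes and lipid droplets, in nucleoli, and on viral RNA. Triton releases some, while some leaves with the pellet, so we sample only the soluble pool. That could hide an interaction, but it wouldn't explain a strong positive.

Now we have a small, very basic protein that binds RNA with little sequence preference, spending the night with cellular RNA, viral RNA and DDX3X, an RNA helicase. We have added no nuclease, and we can't count on endogenous RNases to cut protected stretches. Either antibody can therefore collect an RNA with both proteins aboard, even if they never touch. Washing removes the free proteins and keeps that assembly. Finally, SDS takes it apart, and the blot shows us two proteins with no record of what joined them.

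Could bridging give the whole signal? With these two proteins, easily. It would be reciprocal and reproducible, absent from the control antibody lane, and dependent on infection, so it passes every check we have. A third protein could do the same. When we then purify the pair for crystallisation, we leave the bridge behind and may have no complex.

So we shouldn't start crystallisation yet, because we would have shown only association in a lysate. Let's split the lysate and repeat with and without Benzonase plus magnesium, or RNase A/T1, confirming digestion and checking that both proteins remain soluble, since capsid may precipitate without its RNA. Loss of co-precipitation would point to RNA dependence, while survival would still allow a protein bridge. We then test purified, nucleic-acid-free proteins, checking A260/A280, by size-exclusion chromatography and calorimetry or another binding assay. If they form a stable complex, we set up trays. If they need RNA, we consider a ternary complex with a defined oligonucleotide.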